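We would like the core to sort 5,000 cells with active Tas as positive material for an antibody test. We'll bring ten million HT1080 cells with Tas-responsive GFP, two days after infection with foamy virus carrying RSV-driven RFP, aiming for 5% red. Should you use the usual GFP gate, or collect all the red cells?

A gate based on a downstream response leaves out cells that never reach that stage, much as counting broken axons in worms overlooks damaged neurons whose axons are merely kinked. Here, infected cells must also express Tas to turn green, and only about a tenth of the red ones do so by two days. That would badly distort a count of infections.

You want only cells with active Tas, however, so the silent or defective infections left behind cost you nothing. Collecting all red cells would just dilute your positive material. Your sample should contain around 50,000 green cells, which is ample. We'll use the usual GFP gate and stop at 5,000.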